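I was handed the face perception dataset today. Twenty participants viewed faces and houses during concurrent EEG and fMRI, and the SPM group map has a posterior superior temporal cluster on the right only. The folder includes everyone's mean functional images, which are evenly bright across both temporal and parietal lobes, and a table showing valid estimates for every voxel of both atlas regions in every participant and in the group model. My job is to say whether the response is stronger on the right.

My first question is whether the blank side was actually tested. With EEG in the scanner, the equipment can darken a patch of cortex until it fails SPM's intensity cutoff. If that happens in even one person, the group map gets a hole that passes for inactivity.

That would leave a shadow in someone's mean image and missing voxels in their estimates. Here the brightness is even, and both regions are complete at both levels. The left side was therefore analysed and simply did not reach threshold. I have no coverage to restore, so I will keep the images and models as they are.

What remains is the ordinary lateralisation test, since a cluster on one side does not by itself show that the sides differ. I will average the faces-minus-houses contrast within each atlas region, subtract left from right for each participant, and run a one-sample t-test on those differences. If they are reliably positive, I will report a stronger right response, together with its size and confidence interval.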